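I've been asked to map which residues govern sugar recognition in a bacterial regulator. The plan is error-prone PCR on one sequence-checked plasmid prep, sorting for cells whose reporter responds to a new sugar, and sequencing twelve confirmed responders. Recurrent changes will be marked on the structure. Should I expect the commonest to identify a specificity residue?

What catches my eye is that twelve apparent witnesses will have a single history. When results depend on one upstream step, a quirk there can make them unanimous. I remember that two video measures of ciliary beating can both look active in largely dead tissue, because both read the same pixels, possibly stirred by debris.

My responders all read out the same library. If it starts with a widespread substitution, that position will top my list, and I could assign it a role in recognition that it doesn't have.

I therefore can't predict function from recurrence yet. A rare template variant can fill most of a library before sorting, perhaps through uneven amplification or cloning, while its descendants acquire different extra changes. Checking the prep doesn't measure that. I'll set aside unsorted cells and sequence four random clones, treating changes shared with responders as probable background. Four can't prove rarity, so I'll sequence more before claiming enrichment. A residue goes on the map only after I've tested its substitution in a purified, verified parent.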